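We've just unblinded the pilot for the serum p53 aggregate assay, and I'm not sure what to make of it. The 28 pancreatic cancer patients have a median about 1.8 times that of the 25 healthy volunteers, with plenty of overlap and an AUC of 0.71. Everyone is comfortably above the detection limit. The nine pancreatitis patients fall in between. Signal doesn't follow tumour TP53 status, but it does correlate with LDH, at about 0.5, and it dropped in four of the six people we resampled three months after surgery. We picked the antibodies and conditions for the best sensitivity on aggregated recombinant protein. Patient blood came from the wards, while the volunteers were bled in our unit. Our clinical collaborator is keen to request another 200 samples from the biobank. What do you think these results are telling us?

My best bet is that you're largely measuring ordinary p53 released by cell damage, possibly exaggerated by sample handling. Native p53 forms dimers and tetramers, so it can register even in a same-antibody sandwich, and optimising on recombinant aggregates can favour such a pair. The positive volunteers, LDH correlation and intermediate pancreatitis values all fit that. TP53 status tells you little, since wild-type p53 also aggregates. Four falls out of six could easily be chance, and the AUC has a confidence interval of roughly 0.57 to 0.85. I'd hold off on the 200 samples.

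First check your epitopes. If both are accessible on folded p53, compare your pair with DO-1 capture and PAb240 detection on at least ten cases and ten identically collected controls. PAb240 binds an epitope exposed by unfolding, so it should ignore native oligomers. Choose the pair that separates the groups and leaves controls near the blank, even if its signal is weaker. The benefit is uncertain in pancreatic cancer serum, and PAb240 can also bind unfolded monomer.

Next establish what produces the signal. Compare native and aggregated p53 spiked into serum at equal mass. Then take about six high and six low sera and try immunodepletion with an independent p53 antibody, alongside a mock depletion. Also test an isotype capture antibody and a heterophile blocker. Signal that survives depletion, persists on the isotype or falls with blocker suggests interference. If it is p53, check whether it elutes well ahead of the native protein on size exclusion, including after nuclease treatment, since DNA-bound p53 can also look large.

In parallel, test collection, because delayed spinning and haemolysis on the wards could raise both LDH and your signal. Split blood from five volunteers, spin after 30 minutes, 4 hours and 24 hours, and spike a promptly spun aliquot with haemolysate. Check the pilot values against haemolysis index, storage time and bilirubin too, as jaundice is common in these patients and resolves after surgery.

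If specificity fails, reselect the antibodies and diluent for depletable signal that separates cases from controls in real serum. If handling matters, recollect under one protocol. If these checks are reassuring, request about 40 identically handled samples, including pancreatitis and benign biliary obstruction, and look for a hint that the assay adds something to CA19-9 and LDH before committing the rest. Your collaborator could start now by finding out which samples have recorded processing times.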